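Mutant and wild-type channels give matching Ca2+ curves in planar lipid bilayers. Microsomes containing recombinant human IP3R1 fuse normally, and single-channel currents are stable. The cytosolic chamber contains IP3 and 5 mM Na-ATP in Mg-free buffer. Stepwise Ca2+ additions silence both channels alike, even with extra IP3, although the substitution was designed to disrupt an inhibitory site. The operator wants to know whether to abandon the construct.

Suspect the chamber solution first. Without Mg2+, 5 mM ATP far exceeds the receptor's half-maximal requirement of about 150 µM free ATP and can disguise faulty inhibition. Extra IP3 is no remedy.

Perfuse the cytosolic side with 100 µM Na-ATP and titrate both constructs again, continuing through 30, 100 and 300 µM Ca2+. Use a chelator and remeasure free Ca2+ after the exchange. Then repeat at 5 mM. Excess mutant activity confined to low ATP indicates masking. Support comes from a single site, so check both conditions before discarding anything.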